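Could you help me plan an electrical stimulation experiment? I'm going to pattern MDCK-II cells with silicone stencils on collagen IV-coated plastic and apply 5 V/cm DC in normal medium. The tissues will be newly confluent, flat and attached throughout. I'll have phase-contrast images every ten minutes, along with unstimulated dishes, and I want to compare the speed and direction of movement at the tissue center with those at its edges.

Go ahead in normal medium with a standard migration analysis. Stimulated MDCK-II cultures become hard to interpret when someone reads the shrinkage of fluid-filled domes as transport. Your tissues are flat and your readout is movement, so that difficulty doesn't arise.

1. Lift the stencils at the same time before imaging in all dishes, and hold temperature and pH steady.
2. Record a baseline, switch on the field, and note which side of the image faces the cathode.
3. Run particle image velocimetry on consecutive frames, dividing displacement by the ten-minute interval to get velocity.
4. Define the center and the leading, trailing and side edges by the same rule in every tissue.
5. In each zone, calculate mean speed and directedness, which is the mean cosine of the angle between velocity and the direction of the cathode.

Expect overall movement toward the cathode. Treat each independent dish as a replicate, and report both measures by zone alongside the matching zones of your unstimulated tissues.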